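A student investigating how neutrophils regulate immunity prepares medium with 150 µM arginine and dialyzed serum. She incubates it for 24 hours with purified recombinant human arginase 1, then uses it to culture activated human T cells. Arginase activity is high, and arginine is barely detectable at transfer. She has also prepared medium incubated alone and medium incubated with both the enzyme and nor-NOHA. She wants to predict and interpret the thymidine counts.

Counts in such assays reflect both what entered the medium during incubation and what was removed from it.

Question 1. When does high arginase activity give the wrong prediction?

It can mislead when intact neutrophils condition the medium. They release a small stimulatory factor within minutes, whereas their arginase generally needs about 48 to 72 hours to dominate. Their 24-hour supernatant can therefore increase proliferation despite containing abundant enzyme.

Question 2. Does that concern apply to her 24-hour preparation?

No, because she used recombinant enzyme, and no neutrophils were present to release the factor. Her arginine measurement also shows that depletion has already happened. The ordinary prediction holds, and she should expect reduced proliferation.

Question 3. How should she analyze the counts?

She should divide each count by that of the same donor's activated T cells in medium incubated alone. A ratio well below one, returning toward one with nor-NOHA, supports suppression by arginase. She can report it that way without running a series of harvests to look for early stimulation.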